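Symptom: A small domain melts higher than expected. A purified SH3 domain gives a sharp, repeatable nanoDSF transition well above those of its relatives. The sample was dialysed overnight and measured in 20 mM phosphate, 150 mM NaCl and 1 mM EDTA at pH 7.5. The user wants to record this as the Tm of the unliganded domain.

An unexpectedly high Tm can come from stray metal, such as zinc, binding the folded state of a protein that normally carries none. That possibility usually calls for comparing untreated and Chelex-treated samples. This sample, however, was dialysed and melted in 1 mM EDTA, which keeps trace metal away from incidental surface sites. Resin treatment is therefore unnecessary.

Take the Tm from the first-derivative peak of each curve, average three replicates, and record the result with its standard deviation, buffer, protein concentration and ramp rate. Related domains can differ considerably in stability.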